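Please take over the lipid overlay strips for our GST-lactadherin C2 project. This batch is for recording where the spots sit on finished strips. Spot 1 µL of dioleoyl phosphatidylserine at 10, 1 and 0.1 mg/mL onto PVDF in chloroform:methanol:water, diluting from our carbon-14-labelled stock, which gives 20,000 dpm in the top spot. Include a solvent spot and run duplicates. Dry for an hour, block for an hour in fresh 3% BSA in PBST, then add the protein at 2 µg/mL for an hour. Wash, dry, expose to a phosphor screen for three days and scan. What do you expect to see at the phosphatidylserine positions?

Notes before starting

The screen will record carbon-14, so I am forecasting where the lipid ends up, whether or not lactadherin binds it. With everything diluted from one stock, the three spots start at 20,000, 2,000 and 200 dpm, carried by 10, 1 and 0.1 µg of phosphatidylserine. What matters is how much survives the incubations and whether that is enough to see.

Extraction deserves the most thought, since the lipid spends over two hours with Tween and albumin. Albumin readily takes up fatty acids and lysolipids, but it is a poor acceptor for a phospholipid with two oleoyl chains. Tween micelles could remove some, especially from the top spot, where about 12 nmol may exceed what the local surface can hold directly. Still, lipid dried into hydrophobic PVDF is reluctant to leave, and overlays routinely depend on it staying through just this sort of buffer. I expect partial loss, with plenty remaining.

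Could the label come off while the lipid stays? That would require hydrolysis, and fresh blocker near neutral pH offers little opportunity. The C2 domain is not a lipase and binds at the lipid surface, so it should neither cleave nor strip the spots. A layer of bound protein is also far too thin to shield the emissions appreciably.

Sensitivity is only in question at the bottom of the series. Three days is 4,320 minutes, so 200 dpm yields about 860,000 decays within a few millimetres. The membrane will absorb many of those weak betas, but even allowing for that and substantial washing losses, a dry strip should register above background.

I will run it as written. I expect discrete spots at the phosphatidylserine positions in both duplicates, strong at 10 mg/mL, clear at 1 mg/mL and faint at 0.1 mg/mL, with a blank solvent position. The steps may not be exactly tenfold. I am confident of the upper two and think the lowest will probably show as well.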